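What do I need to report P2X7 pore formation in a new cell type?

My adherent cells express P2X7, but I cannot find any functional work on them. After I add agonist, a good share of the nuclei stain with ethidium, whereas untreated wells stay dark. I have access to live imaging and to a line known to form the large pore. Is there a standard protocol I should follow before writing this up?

The essential addition is a larger dye. The canonical pore admits cations up to about 900 Da, whereas ethidium is small enough to use more restricted routes. Your cells could stain as often as the known line and still lack that pore. Ethidium alone is reasonable only once the pore has been validated.

1. Plate both lines in parallel wells for ethidium bromide (394 Da as the salt) and TO-PRO-3 (671 Da as the salt). Include vehicle, agonist, and agonist with a selective antagonist for every combination.
2. Verify that the agonist produces a calcium signal that needs external calcium and is reduced by the antagonist.
3. Record every few seconds for 20 minutes or more, holding pH steady at 37°C. Excite ethidium at 543 nm and collect near 605 nm. For TO-PRO-3, use 633 and 661 nm.
4. Call a cell positive when it exceeds that dye's vehicle mean by three standard deviations. Leave out shedding cells, which may stain anyway. Report onset times as well as percentages, since equal endpoints can hide a late start.
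5. Note any blebbing, and measure caspase-3 activation and viability around 20 hours later.

Your conclusion rests mainly on TO-PRO-3. Antagonist-sensitive entry of both dyes supports the canonical pore. If your cells admit only ethidium while the control admits both, describe them as ethidium-permeable without detectable large-pore formation in those conditions, and extend or strengthen stimulation to check for slow entry. If even the control excludes TO-PRO-3, troubleshoot before interpreting anything.

Should the dyes disagree, search for truncated receptors by splice-junction PCR and with an antibody that binds outside the C-terminus. Repeat the assay after differentiation too, as receptor forms and permeability can change.

Evidence for this mismatch is limited, so your own wells must decide whether it applies. Truncation is an unproven cause, ethidium's route is unknown, and the dyes' different charges prevent you from assigning a precise size limit.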